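A hasty reader takes a filter's 20 µm rating as a promise that 1 µm bacteria will pass. Yet fibrous cartridges can remove a substantial share, probably by trapping cells within their thickness, so the filtered water understates the population. In general, a collection step can exclude the very material it was meant to deliver.

Consider a worked case.

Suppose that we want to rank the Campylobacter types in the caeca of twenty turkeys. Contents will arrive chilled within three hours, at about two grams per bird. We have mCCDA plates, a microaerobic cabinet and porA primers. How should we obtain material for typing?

Choosing separate colonies would itself be a filter, passing discrete growth and withholding the rest. Types that seldom appear as separate colonies would rank too low. Unlike a cartridge, picking has no coarser grade to switch to, so it must be bypassed.

In chicken caeca, dozens of identical picks neither prove dominance nor limit other types, even those on the same plate. The mechanism is unproven, and in turkeys the bias remains a suspicion.

Mix each sample, freeze half and plate from the remainder. Pick any isolates needed, then scrape up all growth. Deeply sequence porA from the frozen contents and the scrapings, and rank types by the direct reads. A type plentiful in the scrapings but absent from dozens of picks would confirm the suspicion.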